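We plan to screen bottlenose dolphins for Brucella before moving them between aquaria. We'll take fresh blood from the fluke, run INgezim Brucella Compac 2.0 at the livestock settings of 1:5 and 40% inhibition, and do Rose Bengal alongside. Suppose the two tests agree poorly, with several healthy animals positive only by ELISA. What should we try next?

Start with where your ELISA settings come from. They were chosen for other species, in a test that treats missing signal as evidence. Such tests credit the target with anything that impedes binding, so a sample concentration that is harmless in one species can produce positives in another.

Dolphin serum does this, probably through nonspecific or cross-reactive blocking. At 1:5, expect nearly a quarter of brucellosis-free animals to test positive, and you could cancel transfers needlessly. Rose Bengal can't settle the matter, since it misses some infected dolphins.

I would test the whole group at a final dilution of 1:20, and preferably do so from the outset. Put 5 µL of serum and 95 µL of diluent in each well, and leave the cut-off at 40%. Stopping at 1:10 still leaves several percent falsely positive, while going on to 1:40 begins to lose infected animals. Treat anything still positive at 1:20 as evidence of exposure, to be followed up by culture and PCR where feasible. On the transfer papers, call 1:20 provisional, because the evidence for its sensitivity is thin and early or weak responses may be missed.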